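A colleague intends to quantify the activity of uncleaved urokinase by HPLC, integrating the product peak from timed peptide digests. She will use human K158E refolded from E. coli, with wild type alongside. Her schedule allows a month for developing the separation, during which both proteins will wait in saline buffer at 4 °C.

The waiting month is the weak point. Expect uninhibited refolded wild type to gain roughly tenfold in activity, with a slight apparent gain even in plasmin-resistant K158E. A little active enzyme could then make most of her product peak.

She can hold both in 10 mM benzamidine and strip it out by size exclusion immediately before each digest. How well this protects is uncertain, so replicate digests before and after storage, scaled to two-chain enzyme, belong in the schedule. She should quote the resulting rates as ceilings on intrinsic activity.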